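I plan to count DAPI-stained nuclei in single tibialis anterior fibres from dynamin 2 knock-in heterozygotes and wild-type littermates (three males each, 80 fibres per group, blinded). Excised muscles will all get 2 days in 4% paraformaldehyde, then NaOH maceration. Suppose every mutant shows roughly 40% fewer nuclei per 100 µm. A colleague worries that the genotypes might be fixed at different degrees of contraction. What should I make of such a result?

Your readout is the number of DAPI-positive nuclei divided by a length, so it responds both to nuclear content and to how extended the fibre was when fixed. Your colleague's mechanism is therefore real, and the question is its size. If nuclear number were truly unchanged, a 40% deficit would require mutant fibres to be about 1.67 times as extended as wild-type fibres. That means sarcomeres of roughly 3.7 µm against 2.2 µm, or wild types contracted to about 1.3 µm against mutants at 2.2 µm. Excised muscles fixed identically have no load to stretch them that far, and such extreme shortening in only one genotype is implausible. I would roughly expect differences of 10% or so, probably varying between muscles, which could alter the estimate but would not produce your result in every mutant.

DAPI also stains satellite cells and any adhering interstitial cells, and tightly clustered nuclei can be undercounted. However, maceration removes most connective tissue, and satellite cells contribute only a few percent of fibre-associated nuclei. Clustering would have to hide two nuclei in every five, which should be conspicuous when you focus through the fibre. Neither is a likely explanation for a deficit this large.

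I would read the result as a real reduction in myonuclei per unit fibre length in the heterozygous tibialis anterior. Measuring the length of ten or twenty sarcomeres in the same fibres and expressing nuclei per sarcomere would answer your colleague cheaply, and I expect the deficit to remain. Record fibre width too, because mutant fibres may be thinner, and that will tell you whether nuclear number has fallen in proportion to fibre size or each nucleus serves more cytoplasm. The count alone will not distinguish reduced nuclear addition during growth from later loss.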